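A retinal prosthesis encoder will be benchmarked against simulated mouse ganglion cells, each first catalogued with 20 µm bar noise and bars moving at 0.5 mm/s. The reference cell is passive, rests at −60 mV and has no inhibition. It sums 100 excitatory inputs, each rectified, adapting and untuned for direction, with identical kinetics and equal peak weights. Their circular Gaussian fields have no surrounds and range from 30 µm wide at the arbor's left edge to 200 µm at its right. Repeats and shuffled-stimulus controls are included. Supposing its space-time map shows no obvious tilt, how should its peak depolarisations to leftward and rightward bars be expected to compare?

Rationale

The usual sources of direction selectivity are absent from this cell. There is no inhibition to veto one direction, no active conductance to amplify a sequence, and no input with its own directional preference. Passive dendritic delays could contribute a small bias, but no cable geometry is specified that would favour either side. Equal peaks are therefore a tempting expectation.

The untilted map seems to support that expectation, but it follows largely from the identical kinetics. Bar noise estimates a linear kernel, and inputs sharing one time course yield an approximately separable map however their fields are arranged. Such a map does not guarantee equal peak responses to a moving bar, particularly when each input is rectified and adapts before summation. Repeats and shuffled controls establish reliability without removing that limitation.

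The gradient in field width does distinguish the two directions. An adapting input responds most strongly as the bar enters its field, so a wide field responds further ahead of the bar's arrival at its centre than a narrow one does. Taking half the width as a rough entry distance, the lead is 15 µm on the left and 100 µm on the right, a difference of about 170 ms at 0.5 mm/s. A rightward bar reaches the narrow fields first, and the wide fields beyond them respond early, compressing the inputs in time. A leftward bar triggers the wide fields early and reaches the narrow ones late, spreading them out. For an illustrative 200 µm arbor, onsets would span about 230 ms rightward and 570 ms leftward. Equal weights do not cancel this difference in overlap, and passive saturation should reduce it without reversing it.

The reference cell should therefore be expected to depolarise more at peak for rightward bars, moving from small fields towards large ones. That sign is fairly secure, while the magnitude depends on arbor width and adaptation rate and could be modest if adaptation is slow.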